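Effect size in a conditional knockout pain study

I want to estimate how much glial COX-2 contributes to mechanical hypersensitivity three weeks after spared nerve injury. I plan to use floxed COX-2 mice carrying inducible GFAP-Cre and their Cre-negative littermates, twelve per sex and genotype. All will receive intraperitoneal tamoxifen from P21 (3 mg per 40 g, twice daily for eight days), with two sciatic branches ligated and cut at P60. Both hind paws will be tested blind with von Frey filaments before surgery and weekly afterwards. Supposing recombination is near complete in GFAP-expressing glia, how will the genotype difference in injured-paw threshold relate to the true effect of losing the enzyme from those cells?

Let's start with the tamoxifen and follow it through. It activates Cre, but it also acts on oestrogen receptors, and about 75 mg/kg twice daily is a substantial course for a weanling. Could that change touch sensitivity or later pain? It could, but dosing ends around P28, leaving about a month before surgery and over seven weeks before our endpoint, by which time the drug and its active metabolites should have cleared. Any lasting developmental effect is shared by the Cre-negative littermates. To bias our comparison, it would have to alter the COX-2 contribution itself or act differently with Cre present. We have little reason to expect either to be large, and the baseline and opposite-paw readings would reveal a general sensory shift.

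Next we follow the deletion. It is permanent and passes to daughter cells, so glia that divide after injury remain knockouts. COX-2 protein turns over within hours, leaving no meaningful reserve at P60. Neurons, macrophages, endothelium and glia that first express GFAP after injury can still make prostaglandins, but they lie outside the population we targeted. If they partly cover the loss, that is part of the true effect of removing the enzyme from our cells.

Finally, we turn sensitivity into a threshold. Spared nerve injury can push mice towards the lightest filaments, and if both genotypes sat at that floor we would underestimate the difference. Testing the spared territory with filaments down to about 0.008 g, and analysing log thresholds, should ordinarily leave room to see meaningful relief.

We should therefore expect the genotype difference at three weeks to approximate the true effect, with no substantial bias from tamoxifen. If the enzyme sustains hypersensitivity, knockouts will have correspondingly higher injured-paw thresholds, and if it doesn't, the groups will be similar. The estimate covers the targeted central and peripheral GFAP-expressing glia together.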